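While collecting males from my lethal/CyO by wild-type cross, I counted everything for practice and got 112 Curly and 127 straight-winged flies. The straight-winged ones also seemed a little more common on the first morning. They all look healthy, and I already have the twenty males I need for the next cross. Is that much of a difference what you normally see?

Yes, that's ordinary sampling noise around the expected 1:1 ratio. With 239 flies, anything from about 104 to 135 in either class is unremarkable, and your counts give a chi-square of 0.94 (p about 0.33). You'd get a split at least that uneven in roughly one cross out of three.

The first morning's excess is no concern either. A single collection is a small sample, and balancer flies can emerge slightly later than their siblings.

Go ahead with your twenty males. In this cross, the straight-winged flies carry the lethal and the Curly ones are CyO over wild type.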